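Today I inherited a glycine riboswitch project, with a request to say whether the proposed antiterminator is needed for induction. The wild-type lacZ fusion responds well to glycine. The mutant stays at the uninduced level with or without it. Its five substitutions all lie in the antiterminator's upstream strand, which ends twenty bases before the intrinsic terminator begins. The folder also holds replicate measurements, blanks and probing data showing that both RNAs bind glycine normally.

I should compare background-subtracted induction in mutant and wild type, then take the result at face value. I would hesitate if someone had broken the antiterminator by swapping bases across the terminator stem, since a handful of swaps can cause leakage even with pairing preserved. That calls for stepwise mutants and aptamer-free controls. These five changes sit upstream, however, and the terminator is still the native one. Binding is intact too. Provided the replicates agree, I'll report that the loss of induction supports a requirement for the antiterminator.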